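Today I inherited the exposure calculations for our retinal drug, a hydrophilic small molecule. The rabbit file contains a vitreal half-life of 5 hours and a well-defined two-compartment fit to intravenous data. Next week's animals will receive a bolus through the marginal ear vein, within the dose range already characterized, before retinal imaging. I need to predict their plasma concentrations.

I'll scale the existing intravenous curve to the new dose, starting at dose divided by central volume. Had the injection been intravitreal, I would also simulate a transit compartment, since drug leaving the vitreous can take hours to reach blood. Evidence for that lag varies among labs, so it needs checking drug by drug. But this bolus goes into an ear vein and is in the circulation immediately. The ordinary model applies, and I don't need the vitreal half-life. I'll sample within minutes and through the decline to confirm the prediction.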